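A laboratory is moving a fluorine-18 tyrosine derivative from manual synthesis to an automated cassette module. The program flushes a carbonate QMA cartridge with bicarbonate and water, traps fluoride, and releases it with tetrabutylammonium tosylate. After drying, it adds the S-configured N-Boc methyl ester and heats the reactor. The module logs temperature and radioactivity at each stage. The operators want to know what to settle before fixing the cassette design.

The precursor enters a hot reactor with an acidic hydrogen on its stereocenter, just as it would in a manual synthesis. Removing that hydrogen gives a planar enolate, which can be reprotonated on either face. For a constant enolization rate k, enantiomeric excess therefore decays with time as ee(t) = ee(0) × exp(−kt).

The rate depends on both the available base and the proton's vulnerability. Tosylate cannot eliminate the first factor, because it displaces basic resin anions, and the bicarbonate flush makes the eluate more basic than water alone would. Expect this precursor to give nearly racemic product with tosylate or hydroxide.

The second factor appears to offer much more control. A tert-butyl ester preserves most of the excess with Boc, and with N-trityl it can preserve virtually all, even with hydroxide.

Accordingly, load the N-trityl tert-butyl ester and program only a 2 mL water rinse for a 46 mg cartridge. Evidence for the ranking is limited, so resolve a racemate by chiral HPLC, then compare precursor and module product using peak areas: ee = 100 × (S − R)/(S + R).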